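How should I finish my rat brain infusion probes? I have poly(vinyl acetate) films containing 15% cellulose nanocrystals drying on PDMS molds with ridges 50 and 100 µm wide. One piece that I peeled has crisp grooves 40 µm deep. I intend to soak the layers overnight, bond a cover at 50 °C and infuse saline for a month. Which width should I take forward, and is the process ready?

Before peeling any more, press each dry film on its mold between PTFE sheets at 90 °C for one hour, then cool and demold. Press the covers on their slabs too. Otherwise, soaking and bonding will leave only about 10–20 µm of your 40 µm depth. No pressure is established, so section bonded test pieces and use the lowest that keeps their shape.

Take the 50 µm design forward, because even pressed 100 µm channels can collapse once implanted. Animal evidence is sparse, so check flow throughout the month.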